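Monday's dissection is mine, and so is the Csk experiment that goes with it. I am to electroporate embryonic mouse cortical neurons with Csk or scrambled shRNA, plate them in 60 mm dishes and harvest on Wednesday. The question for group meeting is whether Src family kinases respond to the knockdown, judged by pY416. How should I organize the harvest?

I'll biotinylate the cell surface before lysis, then measure pY416 in both the streptavidin pull-down and its input. This knockdown leaves lysate pY416 nearly flat but puts a bigger share of it with surface proteins, so simply scraping into sample buffer would miss the response.

On Wednesday, the intact cells get 30 minutes at 4°C in PBS with 0.5 mg/mL sulfo-NHS-biotin, followed by two quenches in PBS with 50 mM glycine. I need lysis buffer without SDS, or I'll strip the kinases from the labeled proteins. I'll use 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, plus EDTA-free protease and phosphatase inhibitors.

Lysates sit on ice for an hour before sonication and a cold five-minute spin at 5,000 × g. I must save input now. The remaining supernatant gets an hour at 4°C with 1% streptavidin-Sepharose slurry, then washes in 50 mM Tris, 150 mM NaCl and 2 M urea.

I'll handle all dishes identically and load matched proportions on one gel. My slide will show pull-down, input and pull-down over input.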